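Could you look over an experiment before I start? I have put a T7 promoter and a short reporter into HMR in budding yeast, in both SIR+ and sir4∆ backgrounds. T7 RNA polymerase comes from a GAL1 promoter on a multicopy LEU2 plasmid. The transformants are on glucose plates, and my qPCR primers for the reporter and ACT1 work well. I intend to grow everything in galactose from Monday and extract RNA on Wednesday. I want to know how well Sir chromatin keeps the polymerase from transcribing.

Change the growth schedule, because two days in galactose could hide most of the protection. Silenced chromatin blocks T7 polymerase strongly at first but leaks with prolonged exposure. Repression on the order of a hundredfold soon after induction can look like a mere two- or threefold. The polymerase may exploit brief openings over successive generations, although that explanation is unproven.

Here is what I would do.

1. Keep the strains off galactose, including on plates. Grow three independent overnight starters of each at 30°C in synthetic medium lacking leucine, with 2% raffinose. Glucose would delay induction. Include empty-vector strains, since derepressed HMR makes some RNA without T7 polymerase.
2. Dilute into raffinose medium at OD600 0.15, grow to 0.7, and take an uninduced sample.
3. Add prewarmed 20% galactose to a final 2%. Sample at 0.5, 1, 2, 4 and 8 hours, adding warm galactose medium to hold OD600 near 0.7–0.8.
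4. Promptly spin down separate RNA and protein pellets, snap-freeze them, and store them at −80°C.
5. Reverse-transcribe total RNA with random primers, because T7 transcripts seem to be only partly polyadenylated. Dilute sir4∆ RNA to find your detection limit.
6. Immunoblot the polymerase in both strains at every time to rule out unequal induction.
7. For each time, divide reporter/ACT1 in sir4∆ by reporter/ACT1 in SIR+. If SIR+ is undetectable, use the detection limit and give a lower bound.

Plan on two hours for your main comparison, but treat the first run as a pilot. You need a time when sir4∆ is strong and SIR+ is still near baseline. Always quote that time beside the ratio. The result will tell you how strongly transcription is blocked, though it cannot say whether the block acts at binding or afterward.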